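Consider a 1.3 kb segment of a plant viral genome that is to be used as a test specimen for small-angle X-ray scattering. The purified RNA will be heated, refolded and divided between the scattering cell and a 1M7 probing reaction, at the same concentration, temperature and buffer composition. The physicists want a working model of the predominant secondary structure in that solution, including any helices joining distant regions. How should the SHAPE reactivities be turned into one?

A SHAPE reactivity is an average over the molecules in the tube. If a nucleotide is paired in a fraction f of them, its signal is approximately

r = f × r(paired) + (1 − f) × r(unpaired).

Paired nucleotides usually react weakly, so a low r supports pairing in much of the population. To express that support as an energy, add a term for each nucleotide in a base-pair stack:

ΔG = 2.6 ln(r + 1) − 0.8 kcal/mol.

This rewards pairing at quiet positions and penalizes it at reactive ones. It follows that a helix with small f gets little support, however important it is biologically. That is part of why restrained folds of refolded plant viral RNA miss some functional long-range pairings.

Here the object of study is the probed solution itself. Helices that require proteins or a different folding route are absent from both aliquots, and rare transient ones are not part of the predominant structure. The weighting therefore suits the question. Normalize the reactivities, fold the whole segment once with this term, and give the physicists the lowest-energy structure.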